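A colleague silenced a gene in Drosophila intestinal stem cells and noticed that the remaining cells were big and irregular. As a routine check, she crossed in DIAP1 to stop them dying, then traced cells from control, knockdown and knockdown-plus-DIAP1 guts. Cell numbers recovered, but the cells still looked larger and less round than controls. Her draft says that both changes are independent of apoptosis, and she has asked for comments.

Review: Neither claim follows yet, because there are no flies expressing DIAP1 alone. DIAP1 can make these stem cells bigger even when their number is unchanged. Since bigger cells are more convoluted whatever their genotype, the added transgene could produce both observations.

She should repeat the experiment with all four genotypes at the same age and inspect the area distributions. The size claim needs the combined genotype to exceed DIAP1 alone. If they are similarly enlarged, the question stays open.

For shape, she should plot 4π × area/perimeter² against area, using aspect ratio to recognize simple elongation. If there is a trend, she should keep a size band that the genotypes share, check that areas within it are comparable, and report how many cells remain. Mann–Whitney tests on gut medians can then compare the combination with DIAP1 alone and with knockdown alone. Cells that are more deformed than the former and as deformed as the latter would support her shape claim, without excluding nonapoptotic death. She should also vary the band and show the unrestricted analysis.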